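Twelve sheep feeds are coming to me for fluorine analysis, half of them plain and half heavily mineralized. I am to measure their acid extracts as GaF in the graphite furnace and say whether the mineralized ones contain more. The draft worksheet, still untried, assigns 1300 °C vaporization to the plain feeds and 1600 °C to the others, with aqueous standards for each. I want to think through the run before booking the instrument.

The worksheet puts the extra heat on precisely the samples where it could do most harm. Any difference between my groups might then be partly made in the furnace.

I know what happens with 0.1 mg/L fluoride in a simple solution. Calcium at 200 mg/L leaves recovery essentially intact at 1300 °C, yet only about four fifths comes back at 1600 °C, likely because calcium ties up fluorine as CaF. Phosphate pushes the other way, and pushes harder when hot. That doesn't tell me the net error in a sheep feed, but I have nothing to gain by risking it, because the signal is already past its maximum by 1300 °C.

Aqueous calibration also bothers me, since acid depresses the response at the cooler setting too. I'll dilute each extract to roughly 0.1 mg/L fluoride, spike equal portions with increasing fluoride at equal final volume, and divide the blank-corrected intercept by the slope. Overlapping phosphate bands would pass straight through that calculation, so I'll view the spectra as well.

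I'm striking out 1600 °C and running all twelve at 1300 °C.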